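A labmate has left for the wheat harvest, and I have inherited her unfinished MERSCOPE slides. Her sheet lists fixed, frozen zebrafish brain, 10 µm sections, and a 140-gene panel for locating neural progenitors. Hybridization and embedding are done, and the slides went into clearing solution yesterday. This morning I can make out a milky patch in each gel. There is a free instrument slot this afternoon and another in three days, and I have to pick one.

Is there any reason to think these patches would stay however long I waited? There would be if they were young wheat flower tissue, where the cell walls seem to outlast the protease and detergent. In that case I would end digestion by the clock and go by autofluorescence and DAPI contrast. Her sheet says zebrafish brain, though. Nothing in it has a cell wall, and a thin brain section ought to clear completely. I will take the milkiness at face value and conclude that clearing is unfinished.

That settles it in favor of the later slot. I will keep the slides in clearing solution as the kit guide directs for this sample type, make sure the gels stay covered, and examine them against a dark surface each morning. When the patches have vanished, I will do the ordinary washes and staining and run them. If any haze remains, I will consult the guide before loading. I am noting the extra clearing time on her sheet and releasing this afternoon's slot.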